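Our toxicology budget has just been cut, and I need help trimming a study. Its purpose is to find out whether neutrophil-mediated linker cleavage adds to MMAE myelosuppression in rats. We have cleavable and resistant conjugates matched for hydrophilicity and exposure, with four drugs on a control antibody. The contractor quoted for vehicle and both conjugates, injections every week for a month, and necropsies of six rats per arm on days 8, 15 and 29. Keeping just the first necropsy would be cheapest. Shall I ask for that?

Keep the day 29 necropsy and cancel the other two. You will still use only a third of the animals, and you will retain the cohort most able to answer your question. Stopping on day 8 would mainly test acute toxicity, which seems to go with hydrophobicity. Since harm from cleavage appears to be delayed and cumulative, you could pay for a misleading negative.

Ask the contractor to quote for the following work.

1. Dose all three arms intravenously on days 1, 8, 15 and 22, using 10 mg/kg for the conjugates.
2. Draw predose blood on days 8 and 22 and terminal blood on day 29 for reticulocytes and neutrophils.
3. Evaluate the myeloid and erythroid compartments in sternal and femoral sections.
4. Report the late difference between conjugates as the primary outcome.

Three rats per arm may reveal a large effect, but five or six are safer. Protect the four doses above all, because the evidence is sparse and a shorter course is unproven. The day 8 bleed lets you check cheaply whether any difference really was delayed.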